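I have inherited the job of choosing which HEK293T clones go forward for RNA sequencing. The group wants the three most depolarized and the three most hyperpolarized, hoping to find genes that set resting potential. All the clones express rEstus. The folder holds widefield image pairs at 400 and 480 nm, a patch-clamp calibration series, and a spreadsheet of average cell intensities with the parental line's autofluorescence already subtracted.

Before ranking anything, I need to know which pixels went into those averages. Whole cells may include compartments that are bright at 400 nm, nearly invisible at 480 nm, and indifferent to surface voltage. Clones holding more sensor inside would look depolarized, and we could end up sequencing differences in trafficking. The parental subtraction cannot help, because those cells have no sensor.

So I will return to the images, skipping the first second of light. I will trace thin rims at 480 nm, delete stretches that are poorly localized or touch spots at 400 nm, and take background-subtracted F480/F400 from that single selection.

The clamped cells need the same treatment, with optics and pH matched. Their sigmoid fit gives me the upper plateau Rmax, span ΔR, midpoint Vhalf and slope factor k. Then I can rank on V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], flagging values near the plateaus.

The case for rims is only qualitative, so I will widen some inward. A falling ratio would tell me that the interior matters in our clones.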